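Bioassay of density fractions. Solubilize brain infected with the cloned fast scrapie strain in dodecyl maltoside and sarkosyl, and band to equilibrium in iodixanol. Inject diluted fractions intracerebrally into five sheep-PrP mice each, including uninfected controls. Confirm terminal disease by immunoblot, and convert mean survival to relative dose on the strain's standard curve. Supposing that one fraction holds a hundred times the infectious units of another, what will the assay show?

Mice given the richer fraction will reach terminal disease sooner, and the standard curve will return a difference of roughly a hundredfold, or two logs. Both groups should show protease-resistant PrP on immunoblots, provided both doses are comfortably above the limiting dilution, while the uninfected controls remain healthy and negative.

The assay works because prions multiply approximately exponentially in the brain. A hundredfold larger inoculum has a head start of six to seven doublings, which for a fast strain amounts very roughly to one to three weeks. Survival in such mice is usually tightly grouped, so five animals per fraction can resolve that gap, although they would not reliably resolve a twofold difference in dose.

Survival could misreport dose if particles of different density caused disease at different rates. That would require them to pass on their distinct behaviour through many rounds of replication, in effect acting as different strains. Here every fraction comes from one cloned strain and enters the same mouse line by the same route. The injected particles only seed the infection, after which newly made prions of that strain drive the disease. Differences in how efficiently particles establish infection are already part of what an infectious unit measures. Dilution also leaves little detergent or iodixanol in either inoculum.

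Read both means from the same standard curve, and report the richer fraction as about two logs higher, with uncertainty calculated from the spread of survival times.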